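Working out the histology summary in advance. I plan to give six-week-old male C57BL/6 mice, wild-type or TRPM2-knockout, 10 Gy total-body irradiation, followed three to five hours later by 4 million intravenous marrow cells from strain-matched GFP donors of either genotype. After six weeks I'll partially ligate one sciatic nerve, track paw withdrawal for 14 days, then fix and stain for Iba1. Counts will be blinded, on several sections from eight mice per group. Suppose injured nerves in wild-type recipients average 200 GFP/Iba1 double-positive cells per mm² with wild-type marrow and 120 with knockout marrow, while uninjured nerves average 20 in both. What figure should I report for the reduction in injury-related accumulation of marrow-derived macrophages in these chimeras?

GFP marks donor-derived cells and Iba1 marks macrophages, so double-positive counts measure macrophages originating from the graft. Subtracting the uninjured value isolates the accumulation associated with injury.

Surviving host marrow could supply unlabelled cells, but it would distort this comparison only if engraftment differed substantially between donor genotypes. In C57BL/6 mice, 10 Gy is myeloablative, and six weeks after 4 million matched cells, circulating monocytes should be overwhelmingly donor-derived, roughly 90% or more. Both groups receive the same conditioning, so a small shared shortfall cancels in the ratio. The equal uninjured counts are consistent with this.

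With wild-type marrow, injury adds 200 − 20 = 180 cells/mm². With knockout marrow, it adds 120 − 20 = 100 cells/mm². The reduction is 80/180, or 44%. Comparing raw injured counts gives 40%, but includes the baseline.

Report **about 44% less injury-related accumulation of marrow-derived macrophages with TRPM2-knockout marrow**, with a confidence interval calculated using the mouse as the unit (eight per group).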